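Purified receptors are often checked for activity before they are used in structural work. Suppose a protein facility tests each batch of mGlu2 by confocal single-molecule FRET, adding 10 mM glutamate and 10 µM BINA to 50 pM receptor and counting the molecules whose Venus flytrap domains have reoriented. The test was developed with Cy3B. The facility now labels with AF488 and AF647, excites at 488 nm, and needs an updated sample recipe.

The new recipe should specify 1 µM BINA. At 488 nm, BINA adds fluorescent background, and at 10 µM it outnumbers the receptor 200,000-fold, so it can hide bursts that no subtraction will restore. With 10 mM glutamate, 1 µM keeps bursts distinguishable and still gives full reorientation. Add the usual volume of a tenfold weaker stock.

This working dose rests on a qualitative observation from one instrument. Before adopting it, measure protein-free blanks with and without BINA, and confirm that both doses give equal active fractions with the green-excited Cy3B sensor.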